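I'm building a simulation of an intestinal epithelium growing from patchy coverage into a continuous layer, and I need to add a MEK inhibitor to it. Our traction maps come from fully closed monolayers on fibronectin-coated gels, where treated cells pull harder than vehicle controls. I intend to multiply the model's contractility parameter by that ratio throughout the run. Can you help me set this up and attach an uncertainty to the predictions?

A constant multiplier could give the drug the wrong sign for much of your simulation. Untreated sheets can shed over half their traction on closing while inhibited sheets hold steady. Your ratio could therefore reflect a falling denominator, and it does not establish greater contractility.

First, collect the missing calibration. Grow vehicle and inhibitor cultures side by side to about 80%, an intermediate coverage and complete closure. Reach these through seeding density, keeping culture age and dosing time fixed. Start with two or three gels each in three independent runs.

Next, compute T = sqrt(mean(tx² + ty²)) from the traction components under the cells, using identical reconstruction settings. Average within gels, then runs. Find ln(T_inhibitor/T_vehicle) at each coverage, and estimate the closed value minus the 80% value, with a confidence interval across runs.

Finally, fit each group's absolute traction against coverage and propagate the variation between runs. If only vehicle falls, model the drug as removing that fall. This behavior is not established across cell lines, so let your own curves decide.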